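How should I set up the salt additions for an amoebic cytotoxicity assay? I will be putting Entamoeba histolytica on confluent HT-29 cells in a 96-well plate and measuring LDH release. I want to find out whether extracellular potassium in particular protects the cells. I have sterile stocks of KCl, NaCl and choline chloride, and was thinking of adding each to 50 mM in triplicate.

Run each salt at both 12.5 and 50 mM, alongside wells with no addition. Sodium and choline chloride can block most of this killing at 50 mM, for unknown reasons. NaCl can nearly equal KCl there despite being about threefold less potent, so your layout could hide real selectivity. The low dose helps expose the difference, and the no-addition wells reveal whether the controls protect.

Add the salts just before the amoebae, read LDH at 60 minutes, and call killing without additions 100%. Give each salt condition amoeba-free and detergent wells to detect toxicity and readout interference.

If KCl protects and the controls leave killing unchanged, you need no more doses. If either control protects, titrate all three, for example in twofold steps from 50 down to about 3 mM. Include potassium sulfate at half those molarities, expressed as potassium concentration. Fit half-inhibitory concentrations with confidence intervals, and check the fits against the points.

Claim selectivity only if the two potassium salts have similar potency and the control curves lie at clearly higher doses.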